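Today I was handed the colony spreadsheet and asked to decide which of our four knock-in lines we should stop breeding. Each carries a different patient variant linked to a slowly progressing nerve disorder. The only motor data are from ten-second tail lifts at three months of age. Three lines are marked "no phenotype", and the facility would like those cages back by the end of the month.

I could discard a useful model on those entries. Mild neuropathy can leave the legs wide for a couple of minutes before they creep together, whereas wild types generally stay wide for six. I need approval to film one full six-minute hang per mouse, littermate controls included, stopping for distress. With identities hidden, I will measure the angle between the hind legs at 1–2 minutes and, most importantly, 4–5 minutes. That timing has narrow support, so I will chart the other minutes too. Even lines that stay open deserve nerve conduction testing before I decide.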